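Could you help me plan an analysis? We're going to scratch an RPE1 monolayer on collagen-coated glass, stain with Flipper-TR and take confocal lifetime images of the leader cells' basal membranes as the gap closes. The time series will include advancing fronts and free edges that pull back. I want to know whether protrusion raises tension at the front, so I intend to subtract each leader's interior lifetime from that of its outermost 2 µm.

That subtraction could exaggerate or mimic a gradient. On glass, the outer 1–2 µm reads high even where edges retract or actin is arrested, whereas the protrusion-driven gradient extends over 10 µm inward.

Plot lifetime against distance from advancing and retracting edges separately. If neither has a rim, keep the edge pixels. If both do and only the advancing profile keeps falling, measure beyond the rim. First try a line fit from 2–3 µm to 10–12 µm, adjusting this untested window to your curves. If both keep falling, try actin-arrested cells as your reference.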